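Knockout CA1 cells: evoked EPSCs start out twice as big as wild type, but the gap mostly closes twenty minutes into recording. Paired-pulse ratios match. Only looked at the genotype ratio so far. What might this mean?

My best guess is a postsynaptic difference that whole-cell dialysis erases, since matching paired-pulse ratios argue against altered release probability. The ratio hides which genotype moves, so first plot each one's absolute amplitudes from break-in.

- If knockout responses fall, their enhancement may depend on a soluble factor or ongoing signaling that washes out.
- If wild-type responses rise, dialysis may remove a brake that the knockout already lacks, possibly the deleted protein itself or polyamine block of calcium-permeable AMPA receptors. Polyamine washout may not matter in every preparation, so interleave cells with and without 100 µM pipette spermine to see whether it preserves the gap.
- If amplitudes track series resistance, suspect the recordings, and exclude cells changing by over 20%.

Then repeat with perforated patch, where a persistent gap would support dialysis. Because evoked amplitude depends on electrode placement and stimulus strength, confirm the starting difference with field input-output curves normalized to the fiber volley.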